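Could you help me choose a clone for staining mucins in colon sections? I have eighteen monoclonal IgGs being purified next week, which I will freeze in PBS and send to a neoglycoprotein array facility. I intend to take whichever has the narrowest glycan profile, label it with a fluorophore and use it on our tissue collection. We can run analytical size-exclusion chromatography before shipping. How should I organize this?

Protect the antibodies before they ever freeze, because freezing in PBS alone can create narrow but false glycan profiles despite normal chromatograms. You could end up choosing a clone for its damage. Measure concentration, then add one volume of 1 M trehalose to four of antibody, giving 0.2 M. Albumin at 1% also protects but would interfere with labeling. Freeze single-use aliquots. Judge quality on the array, using an identically handled IgG against a protein and damage-sensitive spots such as dinitrophenylated albumin. Hold back clones that bind only those spots.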